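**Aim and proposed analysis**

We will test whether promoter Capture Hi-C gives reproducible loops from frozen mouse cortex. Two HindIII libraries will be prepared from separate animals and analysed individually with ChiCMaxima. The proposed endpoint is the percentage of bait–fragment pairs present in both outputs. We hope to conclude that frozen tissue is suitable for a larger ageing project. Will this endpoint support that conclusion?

Alone, it will understate reproducibility, because loops often recur on nearby fragments. ChiCMaxima's exact agreement is typically below 10%, and callers that agree more are not necessarily better. We will therefore also pair same-bait calls within 20 kb, expecting partial recovery without single-enhancer resolution. As outcomes differ among laboratories, we will compare the gain with that from shuffled calls, preserving per-bait counts and bait distances. If it clearly exceeds chance, we will report exact agreement alongside agreement at the narrowest tolerance retaining most of that excess. Otherwise, we will retain exact matching.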